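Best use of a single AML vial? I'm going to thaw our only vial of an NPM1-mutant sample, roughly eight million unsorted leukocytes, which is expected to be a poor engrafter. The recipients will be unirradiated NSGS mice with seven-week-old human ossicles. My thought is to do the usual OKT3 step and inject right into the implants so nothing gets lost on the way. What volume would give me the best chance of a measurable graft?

Best answer: Route matters more than volume here. Use the tail vein.

Going straight to the implant sounds economical, but the OKT3 step is unreliable there. For samples like yours in NSGS, it's close to a coin toss whether the patient's T cells take off, and you could lose the animals to graft-versus-host disease with no vial left. Injecting the femur has the same problem. Intravenous delivery avoids it, and the leukemia still finds the ossicles.

For eight million cells, add 8 µg OKT3 for 15–30 minutes, skip the wash, and give 0.4–1.0 million per mouse. Follow body weight and human CD3. Take the ossicles at week 24, or sooner for welfare, and call AML at 1% or more human CD45+ cells with CD33, CD34 or CD14. Don't give up over empty bleeds, because weak grafts live mostly in the implants.

Labs do disagree, and some get quicker engraftment by direct injection. Check CD3 and graft size for both routes in your colony using a more expendable poor engrafter. Send this vial in intravenously.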